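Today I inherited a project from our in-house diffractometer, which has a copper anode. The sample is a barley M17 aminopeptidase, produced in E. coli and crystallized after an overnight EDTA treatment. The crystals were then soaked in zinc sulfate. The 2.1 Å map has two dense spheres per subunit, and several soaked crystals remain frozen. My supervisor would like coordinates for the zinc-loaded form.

The soak may have replaced nothing. Host manganese can remain in both sites after EDTA, and refinement would hide its five missing electrons in occupancy or B-factors. Nobody knows how common that is, so I should test it. Our fixed 1.54 Å source cannot bracket zinc's edge, so I will request synchrotron data from one back-soaked crystal at 0.98 and 1.305 Å. A long-to-short anomalous peak ratio near 0.2 supports zinc. A ratio near 1.6, together with fluorescence at 5.90 keV, supports manganese. Until I have both measurements, the label stays provisional.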